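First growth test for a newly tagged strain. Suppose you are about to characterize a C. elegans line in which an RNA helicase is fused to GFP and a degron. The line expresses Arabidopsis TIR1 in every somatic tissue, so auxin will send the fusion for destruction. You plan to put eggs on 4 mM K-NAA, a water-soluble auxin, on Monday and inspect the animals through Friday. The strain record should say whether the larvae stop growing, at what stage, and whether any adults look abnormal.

What you see on these plates comes from a particular auxin acting through TIR1 on a particular target, and changing the auxin can change the outcome. In larvae with somatic TIR1, loss of NHR-25 arrests most animals on 4 mM IAA and none on 4 mM K-NAA. Yet loss of NHR-23 kills some only on K-NAA. If the helicase behaves like either, a single auxin could leave its record wrong.

1. Prepare 4 mM IAA plates as well as 4 mM K-NAA plates, because neither compound is reliably the stronger.
2. Prepare plain and 1% ethanol plates. The latter match the solvent delivered by a 400 mM IAA stock.
3. Distribute one synchronized batch of eggs over all four media, so that starting age is equal.
4. Do likewise with the TIR1-only parent, to separate toxicity from helicase loss.
5. Score arrest, stage and adult gonads in at least 100 animals per condition over four days. Reaching adulthood does not guarantee normal organs.
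6. Judge GFP only after two hours or more on auxin, as some TIR1 constructs are slow.
7. If the defects match and controls are healthy, adopt either auxin for that strain and trait. If they differ, repeat with fresh plates to exclude a bad batch, and record each.
8. If neither gives a defect, image at the same dose and stage. Residual GFP leaves the question open. If GFP is gone, try a null allele before writing "dispensable," since traces of protein could be enough.

A new lab member asks, "What makes them behave differently, and would we do anything else if we knew?"

The cause is unsettled. The two might deplete a target unequally in the cells responsible for the defect, but that is a guess. These steps compare the outcomes directly and don't rely on it, so pour all four media for Monday.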